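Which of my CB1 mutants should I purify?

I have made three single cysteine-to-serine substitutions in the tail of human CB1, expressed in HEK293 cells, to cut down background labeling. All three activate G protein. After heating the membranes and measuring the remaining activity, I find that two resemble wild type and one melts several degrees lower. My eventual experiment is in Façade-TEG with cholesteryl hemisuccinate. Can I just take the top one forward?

Best answer: Purify all three and wild type at small scale, because the order can reverse in detergent. Removing a palmitoylation site may cost nothing in membranes but badly destabilize purified protein, while your lowest melter may be fine. With detergent, ligand and cholesteryl hemisuccinate matched, heat near 40 °C and rank by the fraction of background-subtracted activity retained. Locate palmitate by tandem mass spectrometry of unreduced, unalkylated digests (+238.23 Da on cysteine), and keep that residue. How often rankings reverse is unknown, so let your purified samples decide.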